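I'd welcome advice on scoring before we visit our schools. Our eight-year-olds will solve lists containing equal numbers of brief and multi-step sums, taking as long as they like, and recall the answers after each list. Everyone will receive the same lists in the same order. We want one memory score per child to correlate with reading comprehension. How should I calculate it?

Add up the answers each child recalls across whole lists, and use that total unadjusted. Children this age do remember long-sum answers less well, which can obscure forgetting when individual answers are compared across delays with unequal shares of long sums. You are comparing children, however, and they all face identical lists. Whole-list scores remain useful for that purpose. Give one point for each recalled answer that matches what the child calculated, total the points, and correlate the totals with reading comprehension as planned.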